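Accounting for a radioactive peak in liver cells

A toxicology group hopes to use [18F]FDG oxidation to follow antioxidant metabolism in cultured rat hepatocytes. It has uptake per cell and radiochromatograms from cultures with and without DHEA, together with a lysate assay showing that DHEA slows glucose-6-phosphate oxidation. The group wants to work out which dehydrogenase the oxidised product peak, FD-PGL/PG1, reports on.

Knock down G6PD and H6PD separately in intact hepatocytes, confirm depletion by immunoblot, and see which loss reduces the product. The need for this follows from how the signal forms.

Let U be uptake per cell and f the combined lactone and acid area divided by all peak areas. The product per cell is P = fU. Over the labelling period,

P = amount made by G6PD + amount made by H6PD − amount removed.

Both production terms depend on the supply of FDG-6-phosphate and on activity towards it. The existing lysate assay measures neither, and says nothing about removal. It therefore cannot fix even the sign of the change in P. Indeed, DHEA and G6PDi-1 can increase both U and P.

Assaying lysates with FDG-6-phosphate, with and without drug, addresses the activity question. Knockdown addresses identity by taking away the protein behind one production term. Provisionally, expect a large drop without G6PD and little change without H6PD. That expectation comes from limited cancer-cell evidence on which laboratories differ, so test it in hepatocytes before adopting the readout.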